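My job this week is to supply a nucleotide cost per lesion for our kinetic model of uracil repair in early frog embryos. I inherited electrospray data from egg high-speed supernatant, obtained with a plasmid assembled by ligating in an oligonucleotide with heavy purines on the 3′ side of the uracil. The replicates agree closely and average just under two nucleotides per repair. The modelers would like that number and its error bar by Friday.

First I must supercoil some of this substrate and measure it again. Ligation produces relaxed circles, and egg extract makes hardly any patches over two nucleotides on those. With negative supercoiling, roughly two-thirds may be longer, some much longer, so the inherited average could badly understate the cost. Close replicates cannot reveal that, and I can't rely on endogenous topoisomerases to cancel it.

The substrates need widening too. I'll design several downstream sequences, because lower GC content can lengthen patches even on relaxed DNA. I'll put ¹³C/¹⁵N purines on the 5′ and 3′ flanks in separate constructs, since this extract usually removes a nucleotide or two upstream, which our present labels miss. Following the loss of built-in label also avoids dilution by endogenous dNTPs.

After ligation and exonuclease cleanup, half of each batch gets gyrase and ATP for about three hours at 37°C, and half gets a mock incubation. Both are phenol-extracted and precipitated. I'll check them on an intercalator-free gel, as ethidium separates the two closed forms poorly.

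I'll run the pairs together at about 150 nM plasmid and 1.5 µg/µl extract protein, then at a second protein concentration. The lesion stays uncut, because pre-incision favors single-nucleotide patches. A time course should confirm completion at around an hour.

Next I'll excise the labeled fragment for negative-ion electrospray, using mass = charge × (m/z + 1.008). Changing U to T adds 14 Da, and each heavy purine replaced removes about 15 Da. Each product's fraction is its peak height over the sum for all repair products. Complete label loss gives only a minimum length, making any average that includes it a lower bound.

The modelers will get separate estimates tagged with topology, sequence and extract concentration. The evidence here is thin, and nobody has established which form better represents chromatin, so they should try both.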